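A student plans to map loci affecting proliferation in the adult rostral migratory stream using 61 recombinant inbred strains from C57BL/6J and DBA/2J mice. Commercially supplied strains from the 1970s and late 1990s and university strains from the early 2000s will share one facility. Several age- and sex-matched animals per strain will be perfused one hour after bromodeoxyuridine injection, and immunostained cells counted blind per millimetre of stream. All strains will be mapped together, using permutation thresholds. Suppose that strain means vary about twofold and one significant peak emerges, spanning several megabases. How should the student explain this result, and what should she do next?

Shared housing, matched animals and blind counting make the twofold spread good evidence of genetic variation, provided it exceeds the scatter within strains. Permutation accounts for testing markers across the genome.

Could pooling strains bred in different decades create a false peak? That would require the sets to differ both in proliferation and in allele frequency at that locus. All descend from the same two parents, with each allele expected in roughly half the strains of each set, so a large distortion is unlikely. Plotting the allele effect within each set confirms this using data she already has.

She should explain the peak as a quantitative trait locus: inherited variation in that interval contributes to differences in S-phase cell density in the stream. It neither identifies a gene nor explains all the variation, and its effect is probably somewhat overestimated. Next she should define the support interval, determine which parental allele raises the count, prioritise genes with parental sequence or expression differences in neural progenitors, and test the locus in independent strains or congenic mice.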